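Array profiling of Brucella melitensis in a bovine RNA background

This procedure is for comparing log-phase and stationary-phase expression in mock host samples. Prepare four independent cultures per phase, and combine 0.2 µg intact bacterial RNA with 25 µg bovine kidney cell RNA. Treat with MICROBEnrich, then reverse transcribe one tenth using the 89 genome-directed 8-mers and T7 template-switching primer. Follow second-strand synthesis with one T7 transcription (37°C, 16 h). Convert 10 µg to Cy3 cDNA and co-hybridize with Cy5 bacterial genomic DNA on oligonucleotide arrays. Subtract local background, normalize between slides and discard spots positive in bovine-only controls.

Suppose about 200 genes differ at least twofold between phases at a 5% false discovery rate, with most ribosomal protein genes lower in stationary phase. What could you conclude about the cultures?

Let's follow the bacterial RNA. We start at under 1% of the mixture and take at most about 20 ng into reverse transcription, which is still ample for T7 amplification. The 8-mers will also prime leftover bovine RNA, so could host signal create our differences? Both phases contain the same bovine background, and we discard spots that respond to it. What remains should mostly obscure weak transcripts.

Next, priming and amplification favor some transcripts over others, perhaps severalfold. However, we compare each gene with itself through the same procedure, so that bias largely cancels. To invent the result, it would have to change with growth phase consistently across four cultures each, which is unlikely. Lower ribosomal protein expression is also just what slowing growth should produce.

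We can conclude that the cultures really differ in expression, with stationary cells reducing their investment in ribosome production. We would expect roughly ten of the 200 calls to be false, and some weakly expressed genes to be missed. Because we use equal RNA inputs and normalize the slides, these changes describe relative transcript abundance rather than copies per cell.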